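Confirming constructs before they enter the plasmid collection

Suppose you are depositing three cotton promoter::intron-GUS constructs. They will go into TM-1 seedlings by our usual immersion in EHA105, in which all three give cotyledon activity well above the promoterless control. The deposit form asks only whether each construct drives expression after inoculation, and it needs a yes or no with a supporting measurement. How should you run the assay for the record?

Use EHA105 as usual. Strain choice needs revisiting when signal is limiting, since LBA4404 can give more at the price of greater wound-marker induction. These constructs already clear background, and the form asks only about inoculated tissue.

1. Inoculate spare seedlings, because only about 60% transform and one blank means little.
2. Harvest cotyledons on day five, which keeps to the routine conditions.
3. Calculate 4-MU per minute per milligram of protein, subtracting the EHA105 promoterless control to remove background.
4. Enter that value and record each expressing construct as active after inoculation.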